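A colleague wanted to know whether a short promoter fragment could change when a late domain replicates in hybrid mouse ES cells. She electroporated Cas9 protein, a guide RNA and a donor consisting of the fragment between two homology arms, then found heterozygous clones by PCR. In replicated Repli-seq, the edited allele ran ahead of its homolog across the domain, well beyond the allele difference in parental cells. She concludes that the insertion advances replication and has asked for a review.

Her donor contains only the fragment and homology arms, so no resistance cassette entered the locus. When a marker stays beside a test element, its promoter, particularly mouse PGK or CAG, can advance timing and be mistaken for the element's activity. Here there is no such promoter to replace and no marker-only line to make. She has used the right comparison, taking edited allele minus homolog in log2(early/late), subtracting the parental difference and judging the remainder against replicate variation. Her conclusion stands for this site, and she can write it up.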